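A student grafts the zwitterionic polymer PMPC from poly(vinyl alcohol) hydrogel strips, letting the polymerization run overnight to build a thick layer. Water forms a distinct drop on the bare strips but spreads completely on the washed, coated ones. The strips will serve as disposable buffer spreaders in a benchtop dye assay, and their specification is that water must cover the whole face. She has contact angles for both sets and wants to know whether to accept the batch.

**Question 1. When can complete wetting give false reassurance about a coating like this?**

It can mislead when the gel is an implant meant to resist fibrosis. A brush grown micrometres thick can roughen a hydrogel and provoke a thicker capsule than the bare material would, probably because the roughness outweighs the hydration. For that purpose, one adds free initiator to hold the chains near ten repeat units and checks that the surface stays smooth.

**Question 2. Does that concern affect these strips?**

It does not, because they will spread buffer on a bench. A fibrous capsule is built by living tissue, and these strips will never meet any. Wetting is itself the property she needs, so the contact angle measures her goal directly. Shortening the chains could even remove the improvement.

**Question 3. What should she do next?**

She should make the routine check that drops spread at several positions on several washed strips, all blotted in the same way as the bare controls. If coverage is even, she should accept the batch and keep her recipe.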